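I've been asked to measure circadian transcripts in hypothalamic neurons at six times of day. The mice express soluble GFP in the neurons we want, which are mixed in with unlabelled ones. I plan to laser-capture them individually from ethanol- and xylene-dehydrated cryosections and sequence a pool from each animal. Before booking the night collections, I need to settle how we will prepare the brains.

My reflex is to fix so that I can see the GFP, but that usually sacrifices RNA yield and quality, and I'll have little RNA to spare. Untreated frozen sections are liable to be dim.

I do know that bright eGFP microglia in cortex remain identifiable through dehydration when the brain is sucrose-treated and unfixed, and that section RNA integrity (RIN) stays above 8. Sucrose may preserve the signal, or strong expression with immediate transfer into ethanol may account for much of it. My neurons could be fainter, and I don't want to discover that after six collections.

So one spare mouse goes first. I'll perfuse 20 ml each of RNase-free PBS and then 20% sucrose, leave the brain in cold 30% sucrose overnight, and freeze it in −40 °C isopentane. The 8-µm sections will go directly from −80 °C into the ethanol series, then xylene, then vacuum for at least an hour. Only then will I count neurons at 20× and measure RIN.

Light fixation comes up only if I can't see them. With clear neurons and a RIN of about 8 or better, I'll book the whole time course unfixed.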